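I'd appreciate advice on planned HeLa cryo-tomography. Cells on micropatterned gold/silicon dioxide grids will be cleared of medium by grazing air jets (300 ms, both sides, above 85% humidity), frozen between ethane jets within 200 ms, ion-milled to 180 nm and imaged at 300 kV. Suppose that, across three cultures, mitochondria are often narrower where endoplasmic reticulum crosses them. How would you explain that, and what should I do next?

Let's start with what grid freezing was developed for: thin films of purified particles, which tolerate liquid removal and lose heat quickly. Our cells are thicker and deformable, so we need to ask whether they can manage both steps.

Could the jets squeeze them? We have anchored cells with a supporting cortex, and the air passes briefly along the surface, while the ethane freezes that surface almost on contact. Some exposed edges might suffer, but force sufficient to reshape internal organelles should also give us torn membranes or flattening in a common direction. It would be unlikely to create local waists specifically at ER crossings in otherwise intact cells.

Could they dry? With about half a second at over 85% humidity, we would lose roughly a few tenths of a micrometre of water at most, partly from residual medium. That is little for a cell body several micrometres thick, and osmotic shrinkage would affect whole mitochondria. Thickness could also limit vitrification, but two-sided jets cool efficiently, and we can find mitochondria in thinner cytoplasm. Any crystalline regions would reveal themselves through diffraction contrast.

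So our likeliest explanation is real ER-associated mitochondrial constriction. ER tubules mark sites where INF2-driven actin assembly and myosin II help narrow the mitochondrion before Drp1 acts, although our snapshots cannot show that the ER caused a given waist or that it will divide.

Next, we should segment both organelles and compare diameters at contacts, with gaps below roughly 30 nm, against flanking stretches, using mitochondria whose width is not clipped by the lamella. We can then follow ER, mitochondria and Drp1 in live cells to establish the order of events. If this explanation holds, depleting INF2 should reduce the narrowing, while depleting Drp1 should leave ER-associated constrictions that rarely divide.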